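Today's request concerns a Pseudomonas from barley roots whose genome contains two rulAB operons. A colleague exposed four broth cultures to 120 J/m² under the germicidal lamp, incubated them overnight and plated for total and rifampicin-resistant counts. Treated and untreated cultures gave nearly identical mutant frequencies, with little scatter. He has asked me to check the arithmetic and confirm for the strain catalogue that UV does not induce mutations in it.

Correct arithmetic would not make this a dependable negative. Two Pol V operons do not guarantee UV tolerance, and his exposure may have killed the would-be mutants, with regrowth covering the damage.

I need to try gentler treatment first. I will give portions of independent cultures 0, 2, 5, 10, 20 and 120 J/m² and check survival at once. After dark regrowth, I will express each median mutant frequency relative to the untreated median. The catalogue entry stays inconclusive until I have results from low doses that leave plenty of cells alive.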